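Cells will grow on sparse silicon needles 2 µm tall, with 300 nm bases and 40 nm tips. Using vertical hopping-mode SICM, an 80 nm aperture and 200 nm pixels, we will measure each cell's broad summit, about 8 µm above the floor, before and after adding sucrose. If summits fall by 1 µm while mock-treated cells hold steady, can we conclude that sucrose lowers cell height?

This sample includes walls almost parallel to the approach. These can go undetected, probably because they obstruct too little current to halt the probe, so the bare needles may well be missing from the images.

However, the answer uses only the summit and the floor. A missed needle simply yields another floor reading, and the summit remains about 5 µm above the tips even after the fall. The conclusion would stand.

Vertical hopping can lose sharp needles, but measures both of these broad surfaces, so proceed as drafted.

1. Scan each cell with some adjacent open floor.
2. Add sucrose or mock solution, and rescan after a fixed interval.
3. Subtract floor height from summit height, and compare the changes between groups.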